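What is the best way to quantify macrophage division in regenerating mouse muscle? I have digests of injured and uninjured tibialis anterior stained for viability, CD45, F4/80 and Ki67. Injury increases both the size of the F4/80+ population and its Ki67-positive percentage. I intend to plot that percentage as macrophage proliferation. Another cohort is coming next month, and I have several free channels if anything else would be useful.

Best answer: Spend those channels on identifying the cycling cells. Monocyte-derived dendritic cells can express F4/80, and a small, rapidly cycling population can dominate a pooled percentage. In cold-exposed brown fat, limited transcript evidence points to dendritic cells as the main dividers even while macrophages accumulate. That attribution needs a fresh test in muscle, where macrophages can really proliferate.

Add markers to exclude eosinophils and monocytes, then call CD64+MerTK+ cells macrophages. Among the others, identify dendritic cells with CD11c and MHCII, adding CD11b and CD209a for the monocyte-derived subset. MHCII alone will not separate them, since macrophages can express it too.

For each subset, multiply its share of the F4/80+ gate by its Ki67-positive fraction. Divide that product by the sum of all the products to get its share of the signal. Compare counts and cycling between conditions, and confirm with a two-hour EdU pulse. Your interpretation holds if labelling rises in macrophages after dendritic cells are excluded. Until then, label the plot "F4/80+ myeloid cells".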